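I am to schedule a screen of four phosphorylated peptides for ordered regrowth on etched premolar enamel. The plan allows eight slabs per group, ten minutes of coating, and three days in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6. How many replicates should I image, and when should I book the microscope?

Before counting anything, I notice that everything rides on one aggressive growth condition. Processes often have a best intensity, beyond which the useful product declines. Bacterial extracts behave this way: sonicate the cells too hard and the extract makes less protein, possibly because interfering material is released.

My equivalent of sonication energy is supersaturation. This buffer can leave disordered mineral on coated and uncoated enamel, despite the fluoride, probably because precipitation outruns guidance by the surface. More replicates would just make me surer of a false negative, and I might discard four good peptides.

So I'll pilot in artificial saliva first, with uncoated and unmodified-peptide controls, keeping the buffer as a comparison. I'll change the media daily and book cross-sections for days three and six, with indentation afterwards. Those times rest on one peptide family, so I'll keep a later slot in case only coated slabs show a thin ordered layer. The spread in day-six hardness recovery will then set my replicate number.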